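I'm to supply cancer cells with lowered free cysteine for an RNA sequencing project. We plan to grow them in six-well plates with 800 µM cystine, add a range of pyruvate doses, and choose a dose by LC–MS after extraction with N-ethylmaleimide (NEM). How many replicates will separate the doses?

Before counting wells, I should ask whether my signal has only one source. When a measurement draws on neighbouring material too, the target gets credit for both. Polyamine coatings on nanotubes are overestimated by weight loss in oxygen, probably because the coated tubes burn as well, which a bare-tube blank misses.

My extra material is cysteine bound reversibly to pyruvate, as the adduct 2MTDC. NEM consumes free cysteine, and the adduct dissociates to replace it. Every dose could look ineffective, however many wells I ran.

Even mild NEM extraction reports free plus bound cysteine, so the pilot needs another readout. I'll extract in plain 80% methanol and measure 1DC and 3GC, the irreversible conjugates that cysteine forms with triose phosphates in living cells. I'll divide each by its labelled standard and express it relative to untreated wells, checking that the triose phosphates themselves hold steady. Then I'll set the replicate number from the scatter in those ratios, and choose a dose that lowers both conjugates.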